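When does an empty result mean that nothing is there? Microscopists often count an inhibitory synapse only if it stains for the scaffold protein gephyrin. Some real synapses show none, especially on cell bodies, which therefore seem to receive less of the input than they do.

In functional MRI, software drops dim voxels as lying outside the brain. EEG equipment can darken real cortex enough to exclude it, and the untested patch looks inactive. In each case an entry requirement produces an apparent absence.

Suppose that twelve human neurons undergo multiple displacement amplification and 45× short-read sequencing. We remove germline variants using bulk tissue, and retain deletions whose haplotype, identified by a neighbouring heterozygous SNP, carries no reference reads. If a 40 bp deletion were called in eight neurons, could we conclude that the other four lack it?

Here too, candidates must meet an absolute condition before anyone sees them, so true cases that narrowly fail are reported as missing. A spotless haplotype corresponds to the gephyrin stain or the bright voxel. Mismapping and mis-clipping make some deletion reads resemble reference, and demanding none loses roughly 30% of real deletions. Eight calls are about what twelve carriers would yield, so the conclusion is unsupported.

Repeat the calling with one reference-looking read permitted on the deletion haplotype, at least two supporting reads, and no support on the opposite haplotype. Because this admits more artifacts, fit each cell's candidate rate against read support as a plateau plus an exponential decay. Use the smallest support cutoff at which the decaying component makes up under a tenth of what remains, then inspect the reads in any neuron still negative.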